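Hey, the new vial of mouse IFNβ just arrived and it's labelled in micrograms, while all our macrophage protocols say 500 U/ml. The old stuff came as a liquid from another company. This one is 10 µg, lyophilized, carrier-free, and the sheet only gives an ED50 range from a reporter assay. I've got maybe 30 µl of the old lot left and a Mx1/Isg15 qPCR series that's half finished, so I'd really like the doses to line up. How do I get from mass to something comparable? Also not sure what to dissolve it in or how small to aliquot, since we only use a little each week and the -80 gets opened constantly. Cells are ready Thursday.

Match the new vial to your old lot by titration, since an ED50 from another assay won't convert reliably to your units. Ask the supplier for a specific activity calibrated against the international standard, but meanwhile I'd guess 500 U/ml lies somewhere around 0.5 to 50 ng/ml.

- Spin the vial and reconstitute as the sheet directs, typically in 100 µl sterile water for 100 µg/ml. Don't vortex.
- Dilute to 10 µg/ml in sterile PBS with 0.1% low-endotoxin BSA to limit losses to plastic.
- Freeze single-use 10 to 20 µl aliquots in low-binding tubes at the back of the -80, with a month's supply in a separate box.
- On Thursday, run threefold dilutions of the new lot from 100 to about 0.015 ng/ml, alongside untreated cells and the old lot at 500, 167, 56 and 19 U/ml. Duplicate 0.5 ml wells need about 750 old units, so check you have enough.
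- Read Mx1 and Isg15 at your usual time point and match the rising parts of the curves, because 500 U/ml may be saturating. If 0.4 ng/ml matches 56 U/ml, for example, use 3.6 ng/ml.

If the old lot can cover both the titration and your remaining series, finish with it. Otherwise, repeat one completed condition with both lots and record where you switched.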